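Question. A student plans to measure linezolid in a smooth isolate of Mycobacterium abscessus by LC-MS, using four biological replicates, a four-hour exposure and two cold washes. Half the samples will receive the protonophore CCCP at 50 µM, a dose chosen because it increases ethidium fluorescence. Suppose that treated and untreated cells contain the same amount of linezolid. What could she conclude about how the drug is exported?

Model answer. The evidence that the inhibitor works comes from a different molecule, in a different assay, from the one under study. A control of that kind cannot make a negative result decisive, because neither the substrates nor the assays need be equally sensitive to inhibition.

Here ethidium is vouching for linezolid. Accepting its word would lead the student to underestimate proton-driven export, and either dismiss efflux or assign it to ATP-driven pumps. Yet in this organism, CCCP can raise ethidium and leave linezolid unchanged while genetic evidence points to a transporter of the proton-driven MmpL family. The explanation is unresolved, as is how often this happens.

She can therefore conclude only that CCCP had no detectable effect. Proton-driven pumps remain candidates.

To test efflux, she should deplete transporters from several families by inducible CRISPR interference for 18–24 hours, including a non-targeting control. Half of each culture is then fixed for one hour in 4% paraformaldehyde, which stops transport but preserves gross envelope defects. If the ratio of depleted to undepleted accumulation exceeds one only in live cells, efflux is suggested. If it does so in both halves, permeability is implicated. Finally, she should restore either active or transport-inactive protein at similar levels. Only the active version should lower accumulation if transport activity is required.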